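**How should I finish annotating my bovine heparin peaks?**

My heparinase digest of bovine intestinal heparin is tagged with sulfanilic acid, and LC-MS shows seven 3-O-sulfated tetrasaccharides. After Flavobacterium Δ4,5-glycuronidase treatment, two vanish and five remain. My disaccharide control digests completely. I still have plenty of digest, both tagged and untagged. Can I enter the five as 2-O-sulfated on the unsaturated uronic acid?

**Best answer**

Many 3-O-sulfated tetrasaccharides resist glycuronidase even with a free 2-OH, so your five are still unassigned, however well the control digested. The enzyme favors a 6-O-sulfate on the adjacent glucosamine, which bovine intestinal heparin often lacks. That probably explains part of the problem. Your two cleaved peaks do support a free 2-OH.

For the rest, use Δ4,5 2-O-sulfatase by itself. Dilute 100 µL of tagged digest three- to fivefold with 5 mM sodium phosphate (pH 7.0), add 20 milliunits, and leave it for 24 hours at room temperature. Include untreated digest and, if available, a 2-O-sulfated tetrasaccharide control.

Overlay the 265 nm traces. A 2-O-sulfated peak shrinks while a product 79.96 Da lighter grows elsewhere, often on top of an existing peak. One that stays put probably lacks that sulfate. Don't insist that glycuronidase then cleave the product, as it may resist too.

Finally, take spectra of your untagged compounds beside known examples of each type. A terminal 2-O-sulfate pulls the 232 nm maximum down about 2 nm. Enter a firm assignment only where spectrum and sulfatase agree.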